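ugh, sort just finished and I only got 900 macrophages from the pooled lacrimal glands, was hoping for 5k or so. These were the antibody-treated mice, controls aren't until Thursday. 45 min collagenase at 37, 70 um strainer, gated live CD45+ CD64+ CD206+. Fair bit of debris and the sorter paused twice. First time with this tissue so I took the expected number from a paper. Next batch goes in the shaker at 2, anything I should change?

I wouldn't change the digest. Assuming the antibody is a depleting one such as anti-CSF1R, 900 cells against an expected 5,000 may simply mean it worked. The paper's yield is only a rough guide, and you can't judge yours until Thursday's controls, which need the same prep.

Before 2, check today's file. Plenty of live CD45+ cells with few CD64+ cells points to depletion. Plenty of CD64+ cells with few CD206+ means your gate captures only a subset. Few live CD45+ cells overall suggests prep losses, while low efficiency in the sort report points to the sorter.

These small steps are safe for the next batch and the controls:

1. Keep everything cold after digestion, use 2 mM EDTA in the sort buffer, and rinse the strainer well.
2. Refilter through 35 to 40 µm just before sorting, dilute and lower the event rate, since the pauses were probably clogs.
3. Collect CD64+ CD206− cells into a second tube, and record gland number and weight.

Keep the 900, which can be enough for low-input RNA-seq or targeted qPCR. If they're for RNA, lyse and freeze them now.

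If controls are also low, optimise digestion on spare glands or pool more mice. In future, run both groups on each sort day so treatment isn't confounded with batch.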